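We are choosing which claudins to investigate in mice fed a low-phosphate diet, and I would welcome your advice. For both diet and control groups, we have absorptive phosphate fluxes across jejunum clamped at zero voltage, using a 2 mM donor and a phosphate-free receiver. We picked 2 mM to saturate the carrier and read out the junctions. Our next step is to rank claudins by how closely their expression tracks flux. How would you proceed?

Establish that the flux is junctional before ranking anything. Saturated carriers keep transporting, and even modest expression can supply much of the flux at 2 mM, so your ranking could reflect dietary regulation of a carrier.

For each diet, run paired tissues at zero voltage, swapping the labeled 2 mM donor and phosphate-free receiver in one. If the directions agree closely, proceed as planned. If absorption is greater, treat the excess as active and rank claudins against reverse flux divided by donor concentration, remembering that secretion or edge damage can inflate it.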